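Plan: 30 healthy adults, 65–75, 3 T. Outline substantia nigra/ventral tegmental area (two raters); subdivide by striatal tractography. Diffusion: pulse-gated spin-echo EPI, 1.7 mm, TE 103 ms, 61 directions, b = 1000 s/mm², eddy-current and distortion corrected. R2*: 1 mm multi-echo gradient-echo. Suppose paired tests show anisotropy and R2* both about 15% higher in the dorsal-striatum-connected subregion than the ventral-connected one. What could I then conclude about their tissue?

I first ask what each measurement senses. R2* responds to microscopic field variation, which in the nigra comes mainly from iron, with contributions from myelin. Anisotropy responds to directional water movement, but noise can inflate it. Since iron shortens T2 and the echo time is a long 103 ms, could identically organised tissue look more anisotropic simply because it is darker?

As a rough estimate, 15% higher R2* means an extra 4–5 per second. The spin echo refocuses much of that, leaving perhaps 1–2 per second, or 10–20% less signal. If fractional anisotropy is around 0.45, I need to explain a gap of about 0.07. With 61 directions, that signal loss should add only around 0.01–0.02, even with fairly poor signal, and the noise floor can push the other way. Iron's local gradients are also unlikely to supply that much directional bias. I would check the regional signal-to-noise ratio, but I do not expect iron to account for the gap.

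Next I wonder what else occupies these voxels. The dorsal-striatum-connected part probably lies nearer the highly anisotropic cerebral peduncle. Roughly a fifth more peduncle in its voxels could produce the anisotropy gap. That is substantial contamination for a carefully outlined region, although some is likely at 1.7 mm. It would also tend to lower R2*, so it cannot explain both findings. Repeating the comparison without the peduncle-facing edge voxels would show how much it contributes.

I would conclude that the two subregions differ in tissue properties, with the dorsal-striatum-connected one probably containing more iron and more directionally coherent microstructure. The anisotropy includes passing fibres and possibly some boundary white matter, so I would not translate it into more dopamine neurons, stronger connections or healthier tissue. Nor does 15% higher R2* mean exactly 15% more iron.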